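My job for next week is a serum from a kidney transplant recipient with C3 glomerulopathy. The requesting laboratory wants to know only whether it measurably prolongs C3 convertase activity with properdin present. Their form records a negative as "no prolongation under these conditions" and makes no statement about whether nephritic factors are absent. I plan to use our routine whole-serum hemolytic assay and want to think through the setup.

Is there anything this assay would miss that matters to them? Some nephritic factors stabilize the convertase only when properdin is blocked. Those sera are negative in whole serum, even though most remain positive in a binding ELISA with 2 µg/mL properdin. I would need a parallel run with Salp20 if I were assigning a subtype, or if a negative were going to be read as having no nephritic factor.

Neither applies. They are asking about activity with properdin present, and their wording confines a negative to that condition. The routine assay measures exactly this, so I will proceed as usual.

1. I'll mix the patient's serum 1:1 with normal serum, which supplies complement components that the patient may have consumed.
2. I'll run pooled normal serum and a known stabilizing serum alongside it, to show ordinary decay and confirm that the run can detect prolongation.
3. For the first stage, I'll incubate the samples with rabbit erythrocytes in magnesium-EGTA buffer with C5 blocked, so that convertases form without lysing the cells. Properdin stays active.
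4. At each time point, I'll wash the cells and add guinea pig serum in EDTA. This lets the surviving convertases drive lysis while preventing new ones from assembling.
5. I'll measure released hemoglobin and score the 30- and 40-minute points relative to the normal pool.
6. I'll apply our cutoff for this condition, the healthy donor mean plus three standard deviations. It is calculated without outliers, since healthy people sometimes carry stabilizing activity.

Above the cutoff, I'll write that the serum prolongs convertase activity with properdin present. Otherwise I'll use their phrase, "no prolongation under these conditions". Either result answers the request, so I am booking the routine assay on its own.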